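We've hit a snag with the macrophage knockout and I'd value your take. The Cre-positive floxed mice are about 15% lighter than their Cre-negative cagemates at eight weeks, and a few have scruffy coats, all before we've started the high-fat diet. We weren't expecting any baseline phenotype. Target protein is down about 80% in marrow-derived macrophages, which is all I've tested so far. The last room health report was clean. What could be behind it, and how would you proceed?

My leading suspicion is a real effect of the deletion, causing low-grade inflammation or opportunistic infection. I'd hold the diet study, since that baseline gap would confound it.

1. Myeloid loss may be causing colitis or poor control of organisms that health reports omit. If this is LysM-Cre, neutrophils are affected too. Check blood counts and fecal lipocalin-2, and have the vet culture any lesions. Infection may respond to treatment or cleaner housing.
2. Deletion may extend further than intended. LysM-Cre hits some neurons, and germline recombination can leave one allele null everywhere. A less well tested driver might also fire briefly in the early embryo and delete throughout the body. Run a deleted-allele PCR on brain and ear, expecting faint bands from resident macrophages. If both give strong bands only in Cre carriers, check for embryonic activity with a reporter cross. Replace breeders transmitting a deleted allele, or change drivers for neuronal or early embryonic deletion.
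3. Cre dosage or linked background genes could be responsible. Check zygosity and weigh Cre-positive mice without the floxed allele. If they're also small, backcross and keep Cre heterozygous.

This week, confirm that the gap holds within each sex, check teeth, and ask the vet to necropsy three affected mice alongside littermate controls, with histology of colon, lung, liver and spleen. Splenomegaly or inflamed tissue would favor the first explanation.

If the phenotype is intrinsic, use inducible adult deletion, or marrow chimeras, bearing in mind that irradiation blunts weight gain. Either way, include chow-fed groups of both genotypes and record baseline body composition and food intake.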